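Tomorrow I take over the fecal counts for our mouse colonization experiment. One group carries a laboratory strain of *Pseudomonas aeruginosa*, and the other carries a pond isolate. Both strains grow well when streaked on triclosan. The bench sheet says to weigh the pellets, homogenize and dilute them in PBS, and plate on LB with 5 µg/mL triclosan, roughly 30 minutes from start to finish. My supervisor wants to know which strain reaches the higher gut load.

A quick run through that sheet could show a colonization difference that does not exist. After PBS, viable cells can fail to grow on LB-triclosan, and one strain might read tenfold low or worse while the other reads correctly. Streaking skips the buffer, so it cannot reassure me. The loss also seems to vary with plating density, which rules out a fixed correction.

I will therefore use Vogel–Bonner minimal (VBM) agar without triclosan. I will homogenize each pellet in 1 mL PBS, dilute serially by 20 µL into 180 µL, and plate several dilutions. CFU/g equals colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).

My fallback is triclosan plates with cool LB replacing PBS at every step, although that needs validating for feces.

The evidence for this effect is limited, so I will take three independent cultures per strain through my real handling, in both liquids, and look for selective-to-plain-LB count ratios near one. Counts should drop tenfold per dilution, and uninoculated feces should show suppressed background.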